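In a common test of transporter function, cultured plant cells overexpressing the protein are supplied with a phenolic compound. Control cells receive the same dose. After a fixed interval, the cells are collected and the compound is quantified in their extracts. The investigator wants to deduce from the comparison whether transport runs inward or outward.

Supplied molecules end up in four pools: free inside (a), conjugated inside (b), free outside (c) and conjugated outside (d). Conjugation merely converts a into b, whereas crossing the plasma membrane changes a + b. When b dominates, an exporter can lower this sum even though a increases, so a alone can indicate the wrong direction.

It follows that all four must be measured, in moles, to obtain (a + b)/(a + b + c + d). Given comparable recovery of the dose, a value below the control's supports net outward transport, and a higher value supports inward transport.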